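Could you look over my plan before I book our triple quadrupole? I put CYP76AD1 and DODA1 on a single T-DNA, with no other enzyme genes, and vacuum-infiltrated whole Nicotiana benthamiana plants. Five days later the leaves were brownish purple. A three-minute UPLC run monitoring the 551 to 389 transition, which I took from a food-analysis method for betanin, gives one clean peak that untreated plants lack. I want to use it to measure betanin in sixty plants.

Your peak is more likely to be gomphrenin I than betanin. Your construct leaves glucosylation to the plant, which probably attaches the sugar at position 6 of betanidin, whereas betanin carries it at position 5. Both give m/z 551 and lose glucose to give 389, so the transition cannot distinguish them. An absorbance detector will not settle it either, as both absorb near 538 nm. You need retention times, and a three-minute run may merge the isomers.

1. Above all, obtain standards of both compounds. Gomphrena globosa flowers are a source of gomphrenin I, and beetroot extract marks betanin and isobetanin.
2. Infiltrate a few plants with your construct plus a betanidin or cyclo-DOPA 5-O-glucosyltransferase. They should give betanin and essentially no gomphrenin I. Keep your untreated controls, and sample several leaves on different days because the mixture varies.
3. Grind the leaves frozen and extract on ice in 50% methanol, 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram.
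4. Lengthen the C18 gradient to 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and adjust it until the standards resolve.
5. Keep your transition, and add channels for m/z 389.1 and 340.1 to follow betanidin and the yellow pigment vulgaxanthin I. Record 470 nm for the latter if you can. Betanidin may be too unstable to see, and 389 under a 551 peak is probably a fragment.
6. Match retention times, then spike separate aliquots with each standard. A match gives one taller peak, while a mismatch gives a shoulder or a second peak.

The evidence for gomphrenin I is thin and the host enzyme is unknown, so let these injections decide the name. Then calibrate with the matching compound. If you need betanin itself, add the transferase before infiltrating sixty plants.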